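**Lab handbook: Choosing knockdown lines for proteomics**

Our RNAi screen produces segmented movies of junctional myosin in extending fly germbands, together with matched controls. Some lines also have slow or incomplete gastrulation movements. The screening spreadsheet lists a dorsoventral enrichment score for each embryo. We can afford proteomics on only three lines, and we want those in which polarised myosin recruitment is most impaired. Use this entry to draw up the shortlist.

Rank the lines on per-cell amplitude and its rate of increase. Gastrulation pulls bright junctions towards the dorsoventral axis, so a line with a weak pull can score badly in the spreadsheet while recruiting normally. Step 4 matters most.

1. Set time zero at extension onset, and verify it against an unaffected event, such as the first lateral ectoderm divisions. Timing errors can imitate slow recruitment.
2. Plot cell elongation, cell orientation and junction orientation over time. Departures from controls show where the spreadsheet may mislead.
3. Fit I(θ) = m + a·cos2θ + b·sin2θ to mean junction intensities for every cell and frame, with θ measured from the anteroposterior axis. This captures enrichment in any direction.
4. **Calculate A = √(a² + b²) for each cell, then average.** Averaging a and b first makes poorly aligned cells cancel, which would put the wrong lines back on the shortlist.
5. Shuffle intensities among each cell's junctions and refit. This gives each line's noise floor, which matters because noise inflates A in dim movies.
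6. Compare A, dA/dt and mean junctional density, with embryos as replicates. Match reporter dosage and imaging, since A scales with brightness.
7. Calculate δ = ½·atan2(−b, −a), and plot |δ| and A·cos2δ. A deficit seen only after projection indicates an alignment defect.
8. Compare rates of length and intensity change on junctions parallel to the pull. Faster density gain than in stage-matched unstretched controls supports stretch-induced enrichment, while equal density suggests compensated dilution. Other groups' findings are mixed, so check this in our stocks.
9. Shortlist the lines with the clearest deficits in A or dA/dt. Record confidence intervals for the others, because modest defects may remain undetected.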